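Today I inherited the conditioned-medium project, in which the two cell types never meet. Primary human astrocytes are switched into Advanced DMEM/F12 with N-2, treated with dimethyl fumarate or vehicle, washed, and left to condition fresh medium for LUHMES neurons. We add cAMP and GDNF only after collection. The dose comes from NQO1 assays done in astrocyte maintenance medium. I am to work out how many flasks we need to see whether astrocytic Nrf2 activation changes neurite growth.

Before counting flasks, I need to know that my two sets of donor astrocytes will actually differ. Advanced DMEM/F12-based medium can raise their Nrf2 activity by itself, and keeping neurons, cAMP and GDNF out does not prevent that. In co-culture, Keap1-directed activators can end up giving no induction at all. I should plan for about 1-fold here too, in which case I would be comparing two activated cultures, and no number of flasks would help.

I will start with a small plate of astrocytes at the flask density, following the full conditioning schedule. Its arms will be maintenance medium, the current collection medium and Neurobasal/B-27. Half of each arm gets 40 µM dimethyl fumarate and half gets vehicle. After about 30 hours I will measure NQO1, making sure the fastest rates still scale with lysate amount.

Two ratios settle the choice. B is an arm's vehicle activity over the maintenance vehicle activity, and F is its drug activity over its own vehicle activity. If the maximum is fixed, F should be roughly maintenance F divided by B. A baseline that rises as much as the drug normally raises it therefore leaves nothing to measure.

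If B is high, I will see whether Nrf2 siRNA brings it down while non-targeting siRNA does not, since NQO1 also answers to other regulators. Then I will swap the basal medium before touching N-2 or other supplements. Nobody has identified an ingredient to omit.

I want B close to 1 with F preserved. Neurobasal/B-27 is the best lead, but the evidence is slight and concerns astrocytes alone with 20 mM added KCl. I must check that our neurons differentiate in it and that induction holds in the real flasks. A pilot transfer can then supply the effect and variance for the flask count.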